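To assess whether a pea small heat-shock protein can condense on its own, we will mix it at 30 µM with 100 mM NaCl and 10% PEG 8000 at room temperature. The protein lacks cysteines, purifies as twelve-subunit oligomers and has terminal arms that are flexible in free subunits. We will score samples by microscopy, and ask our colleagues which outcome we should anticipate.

Review: I cannot promise droplets, and their absence would tell you little, because only the assembled form is being tested. Segments that move freely in a lone subunit may be occupied in holding an oligomer together. This is probably why some proteins aggregate when crowded as oligomers, yet condense once separated.

Your terminal arms could be occupied in that way. I would be prepared for clumps or a clear solution, either of which might wrongly be read as an inability to condense. The precedent is an unrelated bacterial protein, however, and oligomerization could instead help yours.

Add a set of samples dissociated before they encounter PEG and salt. Determine by light scattering and circular dichroism whether some urea concentration releases subunits with their cores intact. If none does, drop this route. Otherwise, premix in urea and retain the lowest sufficient concentration in the final mixture, treating the bacterial protein's 3 M as a rough guide. Include an assembly-defective mutant without urea. Droplets in both, but not in untreated wild type, would indicate that assembly masks the capacity you seek.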